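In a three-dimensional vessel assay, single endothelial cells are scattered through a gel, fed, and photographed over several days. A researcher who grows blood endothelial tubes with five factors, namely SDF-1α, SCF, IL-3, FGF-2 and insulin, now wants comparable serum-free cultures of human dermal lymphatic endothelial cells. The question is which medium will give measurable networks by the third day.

An endpoint image shows whatever formed minus whatever regressed. Given only these factors, lymphatic cells build mostly cords that then appear to disperse, so waiting longer is unlikely to help. If regression competes with assembly, it must be restrained from the first feed. Therefore, keep the factors, raise cyclic AMP (10 µM forskolin, 100 µM IBMX), and block p38 (10 µM SB239063) and HDAC6 (10 µM tubacin), refreshing everything at 48 hours. Branching, hollow tubes should emerge within 48–72 hours without VEGF-C or phorbol ester. The mechanism is unproven and the evidence limited, so check lumens against drug-free controls.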